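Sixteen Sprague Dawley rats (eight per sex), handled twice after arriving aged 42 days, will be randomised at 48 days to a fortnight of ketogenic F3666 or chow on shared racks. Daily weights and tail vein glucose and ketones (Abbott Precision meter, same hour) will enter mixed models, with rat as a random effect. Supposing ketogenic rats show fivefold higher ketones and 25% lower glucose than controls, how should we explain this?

F3666 supplies over 90% of its energy as fat, with very little carbohydrate and only about 5% as protein. Insulin falls, liver glycogen runs down, and the liver converts fatty acids into ketones, including the β-hydroxybutyrate that the meter measures. Blood glucose then depends largely on gluconeogenesis and settles at a lower level.

Could sampling stress in rats handled only twice produce the difference? It would have to act very unequally, yet both randomised groups share the handling, racks and sampling hour. Acute stress also tends to raise glucose, and a brief tail prick will not sustain a fivefold rise in ketones.

We will therefore read the result as nutritional ketosis caused by the diet, with fuel use shifted from carbohydrate towards fat. As a rough illustration, ketones might be 2 against 0.4 mmol/l, and glucose 4.5 against 6 mmol/l. We will report the diet effects and their time courses with confidence intervals, alongside the weight curves, where slower growth is expected on this low-protein formula.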